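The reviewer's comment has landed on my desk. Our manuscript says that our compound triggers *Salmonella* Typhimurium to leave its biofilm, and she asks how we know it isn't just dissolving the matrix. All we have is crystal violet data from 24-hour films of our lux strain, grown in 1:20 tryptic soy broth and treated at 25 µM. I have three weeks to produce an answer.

If we are right, stopping metabolism should stop dispersal, and restarting it should bring dispersal back. My biggest risk is too little inhibitor. With 0.02% sodium azide the cells could respond anyway, and I might withdraw a correct claim.

I should budget for about 6% (w/v) over 2 hours. That number hasn't been widely checked, so my first plate will span 0.5–10%, plus untreated wells, with overnight light readings 15 minutes apart. I'll use the least azide that keeps the films at background. It's a potentially deadly amount, which means hood weighing and thorough rinsing before acetic acid.

After pretreatment I'll run compound and vehicle in continued azide, then the same pair in fresh azide-free broth, with a sister plate tracking light. At 2 and 4 hours I'll stain, subtract blanks, and divide each compound value by its own vehicle value.

To convince her, I need intact biomass in azide alone, no dispersal while dark, and dispersal after washout. I'll add 5.4% sodium chloride and plate counts, since she will reasonably ask about salt and survival.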